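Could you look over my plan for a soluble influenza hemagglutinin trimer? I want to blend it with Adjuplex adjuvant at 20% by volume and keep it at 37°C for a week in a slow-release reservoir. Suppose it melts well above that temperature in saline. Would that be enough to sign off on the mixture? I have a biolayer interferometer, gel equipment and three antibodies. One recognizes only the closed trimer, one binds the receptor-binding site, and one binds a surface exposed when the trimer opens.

Test the finished mixture before signing off. The soluble HIV envelope trimer BG505 is heat-stable and lasts a week in warm saline, yet in 20% Adjuplex at 37°C it loses all detectable apex and receptor-site antibody binding within three days. If hemagglutinin responds similarly, your reservoir would spend most of the week releasing damaged antigen.

1. Incubate one portion in saline and another in your mixture at 37°C. Sample both right after mixing and on days 1, 3 and 7.
2. Run each sample on a native gel and measure all three antibodies by interferometry, staying in the linear range.
3. For the closed-trimer and receptor-site antibodies separately, calculate retention as 100 × response / that preparation's starting response without adjuvant. Dividing one antibody by the other would conceal a loss they share. Report the open-form signal as it stands, remembering that it can stay blank while trimer vanishes.
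4. If both portions hold steady, load the reservoir. If binding falls at once with an unchanged gel, dilute both equally and retest for assay interference.
5. If binding and the band fade, or open forms rise, try cross-linking first. Treat 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, and quench with 50 mM glycine, pH 7.5. Remove open forms on a column bearing your open-form antibody, then repurify by size exclusion.
6. Repeat the week with treated and untreated protein together, since the treatment can itself reduce antibody binding.

Cross-linking keeps BG505 stable for a week in Adjuplex or the saponin adjuvant ISCOMATRIX, whereas switching to ISCOMATRIX alone saves about half its binding. Your repeat run will show whether cross-linking carries over to hemagglutinin.

The scientist replies, "What does Adjuplex actually do to the protein, and would knowing change the plan?"

The adjuvant is responsible for the BG505 loss, but whether the protein breaks down or aggregates is unsettled. The gel and antibodies would reveal the loss either way, so the plan stays the same. Run it, and load the preparation that keeps its band and the binding you need.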